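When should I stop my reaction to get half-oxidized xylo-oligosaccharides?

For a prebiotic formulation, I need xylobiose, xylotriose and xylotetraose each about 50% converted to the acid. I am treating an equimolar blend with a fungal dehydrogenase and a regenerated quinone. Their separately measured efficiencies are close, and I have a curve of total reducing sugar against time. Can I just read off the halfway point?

Halfway overall could mean mostly oxidized xylotetraose and mostly untouched xylobiose. Similar individual efficiencies don't ensure equal consumption in a blend, although evidence on how often this happens is sparse.

Pilot your actual blend under production conditions. At several intermediate times, quantify each sugar and acid by calibrated chromatography and calculate f = acid/(acid + sugar). If ln(1 − fA)/ln(1 − fB) stays near one for every pair, stop at halfway. If it is far from one, oxidize the sugars separately to 50%, remove the enzymes and combine them.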